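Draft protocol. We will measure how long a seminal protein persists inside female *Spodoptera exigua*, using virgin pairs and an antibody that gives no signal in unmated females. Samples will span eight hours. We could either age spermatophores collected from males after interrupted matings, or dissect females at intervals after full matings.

Comments. Cross-reaction with female proteins is the natural concern, but the blank in unmated females removes it.

Sampling after contact with a recipient confuses matters when the aim is to isolate the donor's role. For that purpose, males separated at five minutes complete their spermatophores externally, and cleavage there points to their own proteases. Here, however, the question is the protein's fate inside the female. Her influence belongs in the measurement, so natural matings are correct.

1. Let pairs finish mating, and record when they part.
2. Dissect separate groups of females at 0, 1, 2, 4 and 8 hours.
3. Snap-freeze the tracts with their spermatophores, extract with protease inhibitors, and blot.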